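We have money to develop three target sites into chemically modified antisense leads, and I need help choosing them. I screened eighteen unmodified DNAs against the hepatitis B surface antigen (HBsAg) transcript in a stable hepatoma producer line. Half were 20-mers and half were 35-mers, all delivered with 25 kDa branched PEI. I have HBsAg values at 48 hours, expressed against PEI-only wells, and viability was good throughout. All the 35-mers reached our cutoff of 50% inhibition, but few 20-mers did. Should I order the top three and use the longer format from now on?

The usual approach is to rank inhibition against the vehicle and buy the winners, but here that could select for length instead of a good target site. Branched PEI complexed with 30-40 nucleotides of unmodified DNA can cut secreted HBsAg by about half without targeting or toxicity. An inactive 35-mer could therefore pass your cutoff. PEI-only wells do not show this effect, and neither would free DNA or PEI with plasmid. Hold the order until you have done the following.

1. Obtain non-targeting 20-mers and 35-mers with the same backbone and strandedness as your candidates. Complex them at the same dose and PEI-to-DNA mass ratio. Giving each length its own baseline is the change most likely to alter your shortlist.

2. Rerun candidates and controls side by side over a dose series, keeping untreated wells. Expect the 20-mer background to grow with dose, while the 35-mer background may persist as you dilute.

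3. Rank by 1 − T/C, dividing each candidate's signal T by its matched control's signal C. For illustration, a 35-mer at 36% of untreated with a control at 45% achieves only 20%. A 20-mer at 52% with a control at 80% achieves 35%, despite failing your original cutoff. Keep both underlying percentages in the table, because this score assumes that the effects multiply.

4. Retest the leaders with a different carrier that leaves control HBsAg near normal. Verify delivery using a fluorescent oligonucleotide.

5. Measure target RNA and e antigen. For sequences meant to trigger degradation, require less transcript than in the matched control. Unchanged e antigen is no proof of specificity, because the complex can spare it.

6. Fund only sites that pass with both carriers, even if fewer than three qualify.

The background estimates rest on limited evidence, so rely on your measured controls. They are not established for modified backbones, and your new leads will need controls in their own chemistry.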